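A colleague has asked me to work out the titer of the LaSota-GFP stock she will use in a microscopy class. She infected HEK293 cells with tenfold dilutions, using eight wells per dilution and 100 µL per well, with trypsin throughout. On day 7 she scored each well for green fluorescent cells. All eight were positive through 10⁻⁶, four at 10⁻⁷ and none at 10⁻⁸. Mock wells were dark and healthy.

A hasty verdict would label this titer too low because it came from HEK293, and would cost her a week repeating it. I should first ask whether infected wells could have escaped notice.

That happens when a LaSota vaccine construct is scored by cell damage. HEK293 may show just a few rounded cells, and DF-1 no change, even if a GFP relative reads well. For that job I would choose adherent Vero in serum-free VP-SFM and score aggregates and monolayer disruption.

But she counted fluorescence. An infected well glows whether or not its cells change shape, and the reporter is the very stock she will use. Nothing is being assumed about another construct, so I can take her counts as they stand.

The last fully positive dilution gives x = 6. The positive fractions from there sum to S = 1 + 0.5 + 0 = 1.5. With log step d = 1 and volume V = 0.1 mL, log10(TCID50/mL) = x + d(S − 0.5) − log10(V) = 8.

I will report 1 × 10⁸ TCID50/mL, measured by fluorescence on HEK293.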